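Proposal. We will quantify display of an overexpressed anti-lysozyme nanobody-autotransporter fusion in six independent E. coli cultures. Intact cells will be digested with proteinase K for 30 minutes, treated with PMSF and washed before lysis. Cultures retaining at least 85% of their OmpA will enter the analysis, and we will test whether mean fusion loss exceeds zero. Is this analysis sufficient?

Review. Most readers will worry about digestion continuing after lysis, but PMSF and washing address that.

My concern is an acceptance rule based on a resilient component. Handling can remove susceptible material well before resilient material shows harm. Formate hydrogenlyase purified in an oxygen-free, hydrogen-containing atmosphere remains an active hydrogenase while shedding a loosely attached subunit, possibly through an effect of hydrogen. Your OmpA threshold could be as uninformative as that activity. If the fusion makes the envelope leaky, all six cultures could pass and give a significant result from digestion of internal protein alone.

Zero is the wrong baseline. OmpA, perhaps shielded by its anchoring, can stay near 90% while soluble periplasmic SurA falls by almost half, so a 50% fusion loss is compatible with no display. Please calculate treated-to-mock ratios for fusion and SurA within each culture, and compare them as pairs. If they agree within replicate variation, report that exposure was not demonstrated. If the fusion ratio is clearly lower, confirm by staining unpermeabilized cells.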